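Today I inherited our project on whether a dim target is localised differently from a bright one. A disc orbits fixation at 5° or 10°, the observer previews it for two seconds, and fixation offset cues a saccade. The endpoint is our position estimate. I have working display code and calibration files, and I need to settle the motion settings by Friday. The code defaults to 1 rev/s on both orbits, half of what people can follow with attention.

First I need to know whether the eyes will reach the disc. Saccades start landing inside an orbit far below the tracking limit, despite a long preview. This seems to involve saccade programming, so I could not call those endpoints perceived positions.

Gain, or amplitude over radius, is roughly 0.39 + 0.56 exp(−0.010v), where v = 2πRf for radius R and revolution rate f. The default gives 31 and 63°/s, predicting gains near 0.8 and 0.7. That is a miss of about 3° on my outer orbit.

I can live with a gain of g = 0.85. Then v_max = −100 ln[(g − 0.39)/0.56], or about 20°/s, which permits 0.64 rev/s at 5° and 0.32 at 10°. If we want one shared rate, it must be the lower.

The constants are only starting values, and linear speed may not explain everything. I will pilot stationary discs and rates on either side of both limits, blanking the disc at saccade onset to limit adaptation. With short saccades retained, I will refit the curve and see whether radius still matters.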